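Seropositive old cows do not show where liver fluke is transmitted

When you use antibody tests in older animals to locate the source of a long-lived infection, positives may say little about current exposure. With the liver fluke *Fasciola hepatica* in dairy cattle, most old cows can be seropositive while initially negative herdmates on the same pasture stay negative for two grazing seasons. Even cows housed year round, on a farm where only heifers graze, can be positive years after leaving pasture. Testing the oldest cows and blaming their current pasture can therefore send control to the wrong place.

These cows probably stay positive because flukes acquired as heifers survive for years without treatment. Where cows graze, they could also have been infected as adults, in earlier years or through occasional transmission.

Before blaming the cow pasture, reconstruct each age group's grazing and treatment history, including heifer years and dry periods. Then find seronegative, untreated cows before turnout, including some that will graze any dry-cow pasture, and retest them about four weeks after housing, allowing time for antibodies to appear. Seroconversion shows adult transmission, and implicates the milking-cow pasture if dry-period grazing, fresh forage and other exposures are excluded. If all stay negative, risk was low that season where they grazed, and earlier infection is the likelier explanation for the old positives. A small group can miss light transmission, and heavily infected herds may have few negative cows to follow.

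Do not date an infection from antibody levels or faecal tests alone. Faecal antigen or eggs in an untreated cow indicate live flukes, whenever they arrived. Egg output tends to fall as infections age, so heavy shedding in old cows hints at reinfection. But high antibody levels, faecal antigen and eggs can all occur in cows that no longer graze.

Positive old cows without evident current transmission occur in some heavily infected, mostly Holstein herds in Denmark. Check first in lightly infected herds and other climates or breeds, and don't assume that a low-risk season carries over to a wetter year.

Blaming the current pasture is still right when animals of any age entered it uninfected and seronegative and had no other exposure. Newly positive young stock point to the pastures grazed since their last negative test.

Let grazing history and seroconversion decide where control goes. If heifers seroconvert and cows do not, the first thing to try is concentrating grazing changes and treatment on heifers, while continuing to retest negative cows. If cows also seroconvert, extend control to them and the pastures they graze.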